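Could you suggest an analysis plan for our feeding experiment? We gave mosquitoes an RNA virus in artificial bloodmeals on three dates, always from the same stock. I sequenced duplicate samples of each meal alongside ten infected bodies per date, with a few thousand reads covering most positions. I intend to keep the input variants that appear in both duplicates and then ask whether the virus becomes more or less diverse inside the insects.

Check the meals' substitution spectra first. Blood may oxidize guanine, adding rare G>U calls that inflate input diversity, and duplicates can share this bias. For all twelve changes X>Y, in genome orientation, divide Y bases at consensus X sites by total depth there. Compare dates and bodies. If only meals show excess G>U, use an unaffected meal or the stock as your baseline. Failing that, exclude G>U in the affected frequency range from every sample. Evidence for this effect is limited, so filter only if your own spectra show it.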